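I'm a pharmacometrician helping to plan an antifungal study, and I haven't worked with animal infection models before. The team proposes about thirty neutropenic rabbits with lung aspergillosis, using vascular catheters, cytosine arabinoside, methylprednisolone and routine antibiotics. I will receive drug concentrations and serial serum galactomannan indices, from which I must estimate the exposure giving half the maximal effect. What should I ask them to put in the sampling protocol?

Galactomannan curves arise as growing Aspergillus releases antigen into blood, which is usually frozen and assayed when the experiment ends. Yet some rabbits on this regimen read above 3 before inoculation and stay flat, telling you nothing about treatment. Documentation is sparse, but as much as a third of the response data can go.

Ask for an arrival test, with positives repeated, and another after preparation, read before allocation. The signal is probably an artifact, and neither stage has been ruled out as its source. Values over 3 should disqualify, and smaller positives should be rerun. Rabbits positive throughout call for supplier and feed checks and screened reserves, a sensible but unvalidated fix. Rabbits that convert call for checking drugs, fluids and feed before more are prepared.

If high baselines reach you anyway, model those animals' pharmacokinetics only. Subtracting baseline would portray them as fully suppressed. Report exclusions by dose, and confirm rising controls and adequate groups before fitting. Have the protocol require a negative result in hand before each inoculation.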